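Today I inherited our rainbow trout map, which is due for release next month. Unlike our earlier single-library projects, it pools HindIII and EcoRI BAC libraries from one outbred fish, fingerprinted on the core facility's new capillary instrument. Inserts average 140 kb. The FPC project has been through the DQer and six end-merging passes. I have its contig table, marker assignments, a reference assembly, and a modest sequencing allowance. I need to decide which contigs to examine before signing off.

I should rank the final contigs by their proportion of questionable (Q) clones and let independent anchors decide which are chimeric. Pooling libraries does not change what the DQer does. It retries contigs at stricter cutoffs, leaving Q-rich ones intact when their bands match strongly enough. False joins of that kind are present from the initial build, so reviewing the six merging passes would not reveal them.

1. I will divide each contig's Q count by its clone count and begin above about 20%, or twice our average. Tiny contigs with one Q can wait.

2. I will add contigs with markers from different linkage groups, putting any that are also Q-rich at the top. Part of the allowance goes to late merges and random low-Q contigs.

3. I will get BAC end sequences from along each selected contig, mask repeats, and align them. I will trust only unambiguous, properly oriented pairs within about 280 kb.

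4. I will call a chimera if two or more clones land on one chromosome and two or more on another. I must also look for distant clusters on a single chromosome. Apparent duplicates that align to the same interval may just be this fish's two haplotypes.

5. If just one clone dissents, I will drop it or correct its marker and keep the contig.

6. I will try separating confirmed chimeras at 1e-60. Most may stay together, which does not overrule the anchors. Those I will split by hand, verifying that each piece maps to one place.

The 20% figure rests on little evidence, and other groups have had varying success, so I will never cut on that number alone. Before release, I will compare how often the high-Q and random sets prove chimeric, then move the threshold or inspect more widely as needed.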